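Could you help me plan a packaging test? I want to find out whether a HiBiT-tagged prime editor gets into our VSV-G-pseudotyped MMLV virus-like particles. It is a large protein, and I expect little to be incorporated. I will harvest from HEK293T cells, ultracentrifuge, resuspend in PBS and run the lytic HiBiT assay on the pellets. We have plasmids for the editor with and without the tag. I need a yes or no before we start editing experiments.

Most people would subtract a PBS blank, perhaps add a well of medium from untransfected cells, and call anything higher packaged editor. Both blanks read negligibly, but concentrated particles of this type give lytic signal even with no HiBiT present. You would be crediting that signal to your editor. It is only about a hundredth of the signal from tagged VSV-G, yet for poorly packaged cargo it could be the whole reading.

The most useful thing you own is therefore the untagged plasmid. Make three independent preparations with it and three with the tagged editor, side by side. Spin and resuspend all six identically. Read equal volumes next to PBS, neat and diluted 10-fold and 100-fold, and include your working dilution if it is different.

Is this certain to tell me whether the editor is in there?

No. It will tell you whether your signal exceeds what the preparation gives without a tag. A very small amount of editor could stay hidden in that background, and how much of a scarce cargo's reading the background makes up has not been established. The control itself is sound, though, even with the source of the light unknown, because it goes through everything your sample does.

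If you suspect unequal yields, run a p30 ELISA as a check. Don't rescale the background by the result, since the two may not be proportional. Compare the luminescence as read.

Should the untagged pellets sit near PBS, or contribute a negligible fraction of the tagged signal, carry on. Should they contribute a sizeable fraction, use them as the baseline. Your answer is then yes only if the tagged preparations lie clearly beyond their spread and you can confirm the editor by immunoblot. Otherwise, write down that it was not detected above the untagged background.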